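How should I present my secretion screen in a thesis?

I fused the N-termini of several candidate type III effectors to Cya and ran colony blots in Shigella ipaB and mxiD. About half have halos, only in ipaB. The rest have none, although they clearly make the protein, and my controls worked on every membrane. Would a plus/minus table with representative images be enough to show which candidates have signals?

Your minus entries would rest entirely on missing halos. That readout misses real signals even with good expression and controls, so those candidates are still open. Put every one through a liquid secretion assay first.

Spin down log-phase ipaB and mxiD cultures, make the supernatants about 25 times more concentrated than the pellets, and run an anti-Cya western. Reprobe each sample set for cAMP receptor protein, which should be pellet-only, and IpaD, which should appear in the ipaB medium.

Then resist counting every visible band. An enormously expressed fusion can leave a little material in concentrated medium without carrying a signal. Work out (S/c)/(S/c + P), where S and P are the unsaturated medium and pellet readings and c is how many times more culture the medium lane represents. Nobody has validated a threshold, so include established positive and negative fusions.

Give a plus for a convincing share exported by ipaB alone, and a minus for none or a mere trace of an abundant protein. Add an "unresolved" category for mxiD release or failed expression or controls, plus a column naming the assay.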